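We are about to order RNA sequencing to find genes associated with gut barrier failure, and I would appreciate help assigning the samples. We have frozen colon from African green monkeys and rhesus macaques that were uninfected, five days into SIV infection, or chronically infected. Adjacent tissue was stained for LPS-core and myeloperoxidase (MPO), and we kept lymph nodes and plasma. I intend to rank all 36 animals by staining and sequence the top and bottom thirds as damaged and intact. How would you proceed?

Rebuild the groups before you order anything. Healthy green monkeys have more colonic LPS and MPO than healthy rhesus, on a par with some chronically infected rhesus, yet they have a sound epithelium and hardly any LPS in peripheral nodes. These stains register uptake, retention and resident cells in addition to leakage. Your top third could therefore mix intact green monkeys with damaged rhesus, while your bottom third would be largely rhesus. Many of your hits would simply be species differences.

1. Score each marker as 100 × positive area / tissue area, averaging 9–12 fields at 200× per animal.
2. Express each score as a change from the uninfected mean for that species and tissue, and compare it with the variation between animals. This step will alter your groups most. Keep chronic rhesus as positive controls.
3. Stain adjacent colon for claudin-3. Trace three or four stitched stretches at 100× and calculate 100 × damaged length / total length.
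4. Add polyclonal anti-E. coli, which should be sparse in green monkey colon even where LPS is plentiful.
5. Apply both microbial stains to axillary nodes to see whether material has escaped the gut.
6. Check each assignment against that animal's plasma LPS, soluble CD14 and intestinal fatty acid-binding protein.
7. Label animals as damaged when staining above baseline accompanies breaks and positive nodes. Label them intact when staining is stable, the lining continuous and the nodes clean, however dark the colon looks.

Analyze day five separately, because green monkey MPO rises briefly around days four to six while LPS stays flat. Make your expression contrasts within species. You may have no damaged green monkeys, in which case compare how each species responds to infection.

The green monkey pattern is known from a narrow set of adult males, so let your own uninfected animals define normal.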